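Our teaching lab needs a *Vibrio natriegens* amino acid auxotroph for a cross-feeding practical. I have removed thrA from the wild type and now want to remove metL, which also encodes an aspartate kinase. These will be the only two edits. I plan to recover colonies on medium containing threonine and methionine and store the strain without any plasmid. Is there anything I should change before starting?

Your two edits leave the other aspartate kinases intact, so the cells will still make diaminopimelate (DAP) for their walls. A complementing gene is needed beforehand when a deletion ends DAP synthesis, since feeding DAP seems ineffective in this species. Your mutant needs only threonine and methionine, which do work as supplements.

Proceed as planned, supplying each at 0.2 g/L. Confirm the metL deletion by flanking PCR and sequencing, and cure the editing plasmid. Before freezing, check that the strain grows on minimal medium with both amino acids and fails without them.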